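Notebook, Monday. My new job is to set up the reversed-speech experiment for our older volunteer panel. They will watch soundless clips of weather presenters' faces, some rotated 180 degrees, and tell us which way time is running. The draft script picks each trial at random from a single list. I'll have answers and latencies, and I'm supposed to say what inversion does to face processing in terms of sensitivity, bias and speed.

Upright faces get extra "forward" answers and slightly faster responses in mixed lists, but not evidently in separate blocks. Their sensitivity advantage holds either way. So the draft supports only my sensitivity claim.

I can't assume mixing is responsible, since practice or who takes part could be. I'll randomize panel members between the draft and a version with one orientation per block, order counterbalanced, keeping clips, trial numbers and exclusions equal. Then I'll test version by orientation on criterion and log latency. Whatever reliably shrinks, I'll write up as design-dependent.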